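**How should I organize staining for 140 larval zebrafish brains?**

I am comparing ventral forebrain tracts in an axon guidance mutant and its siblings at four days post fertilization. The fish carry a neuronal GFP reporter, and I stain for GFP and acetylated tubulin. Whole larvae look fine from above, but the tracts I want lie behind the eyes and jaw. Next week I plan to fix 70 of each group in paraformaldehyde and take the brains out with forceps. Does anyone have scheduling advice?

Change the fixative and you can skip the forceps. At around five minutes per brain, your plan involves nearly twelve hours of dissection. Larvae fixed in trichloroacetic acid (TCA) and briefly treated with collagenase come apart when swirled, leaving their brains whole.

You must choose this at the outset. TCA precipitates proteins without cross-linking them, which is probably why the connective tissue digests so readily. Don't count on the same result after paraformaldehyde.

Keep your two groups separate and treat them identically. PBST below means PBS with 1% Triton X-100.

1. Anesthetize the fish and fix in 2% TCA in PBST, either for several hours at room temperature or overnight at 4°C.
2. Rinse through several changes of PBST.
3. Rock in 1 mg/mL collagenase in PBS for 10–20 minutes, and keep watching. At the first sign of breakup, or at 20 minutes, stop with several PBST washes.
4. Tip everything into a Petri dish of PBST and swirl gently. Pick out the brains from among the loose eyes and debris. Many will still carry the spinal cord.
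5. Block for an hour in PBST with 5% normal goat serum and 2% BSA. You need neither methanol nor proteinase K.
6. Add anti-GFP and anti-acetylated tubulin, initially at 1:1,000, overnight at 4°C. Wash, then add secondaries at 1:500 for another night at 4°C.
7. Wash and mount in PBS in a well cut from stacked electrical tape, just deep enough that nudging the coverslip rolls the brain over.

Yield has not been measured, and the best collagenase type and temperature are unsettled. Try spare larvae at room temperature for 10, 15 and 20 minutes, count intact brains per larva, and shorten the time if they fragment. Confirm that sibling tracts are continuous, so you don't mistake damage for a phenotype.

Expect poor bright-field detail, and check any additional antibody against paraformaldehyde controls, because some antigens survive TCA badly.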